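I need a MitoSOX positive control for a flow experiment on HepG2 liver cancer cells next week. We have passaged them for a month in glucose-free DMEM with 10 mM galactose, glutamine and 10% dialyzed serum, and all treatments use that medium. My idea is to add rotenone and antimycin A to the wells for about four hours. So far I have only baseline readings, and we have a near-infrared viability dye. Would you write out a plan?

Your approach suits these cultures. Adding the inhibitors to growth medium can fail when glycolytic cancer cells have glucose available. In that setting, several hours of treatment may barely raise MitoSOX unless glucose is removed as well. Your cells are adapted to galactose with dialyzed serum, so glucose is already essentially absent and they rely heavily on respiration. You can treat them in their usual medium.

1. Seed enough wells for vehicle and inhibitor samples at each time point, plus unstained and single-stained controls. Aim for subconfluent cultures on the day.
2. Add rotenone to 0.5 µM, together with antimycin A at 1 or 10 µM. Give the vehicle wells the same amount of solvent.
3. Treat for 30 minutes, one hour, two hours and four hours, staggering the starts so that all wells finish together. The early points matter because cells that depend on respiration lose ATP quickly when it is blocked.
4. Stain with 5 µM MitoSOX for 30 minutes at 37 °C, protected from light. Your usual medium without serum will serve as the diluent. Reduce the dye concentration if a look under the microscope shows staining outside mitochondria.
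5. Wash, detach gently and apply the viability dye according to its instructions. Handle every sample alike and acquire promptly.
6. Gate on single, live cells and compare each sample's median MitoSOX fluorescence with that of its vehicle control. Cell death does not itself demonstrate superoxide production.
7. Adopt the lowest dose and shortest exposure that give a clear shift while leaving plenty of live cells. Responses to these inhibitors vary between labs, so confirm the shift on a second day.
8. If you need evidence of specificity, overexpress mitochondrial superoxide dismutase, SOD2, and check that the induced signal falls.

Include the chosen condition and its matched vehicle in each experimental run.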